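Can a tracer change what it traces? In yeast, a mutation slightly enlarges aggregates of the prion protein Sup35, but adding a tagged fragment to follow them erases the difference. The fragment may attract chaperones that help break aggregates up. Modest expression doesn't make it inert.

Any aid to measurement that works inside living cells may become a treatment, shared by the controls.

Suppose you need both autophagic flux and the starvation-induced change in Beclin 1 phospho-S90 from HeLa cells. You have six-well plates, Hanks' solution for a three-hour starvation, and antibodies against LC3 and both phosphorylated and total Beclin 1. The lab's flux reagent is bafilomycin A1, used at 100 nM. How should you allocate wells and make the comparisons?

Bafilomycin corresponds to the tracer, and the fed-to-starved difference is what could shrink, making initiation look weak. Unlike the tracer, it has no validated substitute here, so give it separate wells.

Three hours at 100 nM induces S90 phosphorylation even in fed cells. N-acetylcysteine prevents this, suggesting an oxidative cause.

1. Prepare fed and starved wells, each with and without bafilomycin.
2. Divide phospho-S90 by total Beclin 1 in every lane.
3. Estimate flux in each medium as loading-normalised LC3-II with drug minus that without.
4. Report the drug's effect on phosphorylation from the two fed lanes.
5. Report starvation signalling as starved over fed, using drug-free lanes only.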